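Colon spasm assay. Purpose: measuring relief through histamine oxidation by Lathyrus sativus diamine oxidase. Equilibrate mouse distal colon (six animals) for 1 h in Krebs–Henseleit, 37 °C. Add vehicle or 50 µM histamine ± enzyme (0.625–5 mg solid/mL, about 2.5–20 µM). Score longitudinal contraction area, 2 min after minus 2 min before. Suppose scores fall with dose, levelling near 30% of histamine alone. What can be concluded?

The score reflects net force over two minutes, so it includes the response to histamine before it is destroyed and any response to the products. Oxidation yields one hydrogen peroxide per histamine, and peroxide can alter smooth muscle tone, so it could in principle contribute to your floor. However, it is capped at about 50 µM, and tissue catalase and peroxidases will lower what reaches the muscle. It would need to give nearly a third of the histamine response to explain the plateau, whereas marked effects generally take hundreds of micromolar or more and can include relaxation. It is probably minor, and adding catalase would show any contribution.

There are simpler sources for the remainder. Histamine starts acting within seconds, and a contraction takes time to subside, so some area can accumulate despite rapid clearance. Any disturbance from the addition also counts, which your vehicle runs will show.

Could the scores fall without any oxidation? At 2.5–20 µM, the enzyme could bind an appreciable share of the histamine at the top dose, but little at the bottom, and an active site that binds it will also turn it over. Clearing the bath takes only about 2.5–20 turnovers per enzyme molecule, which is easily plausible within your window. Direct relaxation by the preparation isn't excluded, but nothing here calls for it. Aminoguanidine-inhibited enzyme would test the mechanism formally.

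You can conclude that the preparation reduces histamine-evoked contraction of isolated mouse colon in a dose-dependent way, by up to about 70%, most likely by oxidising histamine. The remaining 30% is residual force under this timing, to be read against vehicle. It does not mean that 30% of the histamine survives or that peroxide is masking further relief.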